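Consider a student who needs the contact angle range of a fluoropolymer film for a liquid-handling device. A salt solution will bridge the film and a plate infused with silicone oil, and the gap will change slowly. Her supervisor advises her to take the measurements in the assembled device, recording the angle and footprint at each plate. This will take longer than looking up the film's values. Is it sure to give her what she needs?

Yes, for describing what each end does under the conditions she records. Without that measurement, she must assume that the film stays dry or becomes lubricated, and both assumptions can fail. In a slowly cycled glycerol–water bridge, 20 cSt silicone oil crosses to silanized glass and widens its angle range. The advancing and receding plateaus disappear, and the glass contact line stays almost still while the infused end slides.

That behaviour is established for one coating. Her fluoropolymer may differ, which direct observation will reveal. Better predictions are a separate matter, because those made from bridge angles have not been tested against those made from dry angles.

She should assemble the device with its working oil and drop volume, then film several cycles at the intended speed. From each frame she should extract the gap, both angles and both contact radii. She should plot opening and closing separately and repeat at fresh positions. The range to report is the span of the film's angles in that bridge, together with the stroke used.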